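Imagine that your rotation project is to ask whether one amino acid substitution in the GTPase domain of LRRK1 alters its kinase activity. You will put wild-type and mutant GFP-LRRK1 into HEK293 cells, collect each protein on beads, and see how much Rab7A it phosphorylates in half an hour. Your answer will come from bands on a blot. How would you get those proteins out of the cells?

Use 0.3% CHAPS, and keep Triton X-100 away from the entire preparation. Many of you would pick up the 1% Triton buffer out of habit, and your pull-down would look lovely. You get about as much GFP-LRRK1 with Triton as with CHAPS or 1% digitonin. But you get less kinase activity, and activity is what you came to measure. Even your wild-type reference would read low. So, for mutant and wild type alike, break the cells open in CHAPS and cross Triton off the wash recipe.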